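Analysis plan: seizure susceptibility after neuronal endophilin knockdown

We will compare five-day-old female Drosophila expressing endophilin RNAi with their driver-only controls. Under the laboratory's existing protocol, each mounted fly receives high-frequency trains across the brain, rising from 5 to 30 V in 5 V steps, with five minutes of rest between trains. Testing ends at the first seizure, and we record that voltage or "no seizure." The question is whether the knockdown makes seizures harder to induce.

Unsuccessful trains may suppress later seizures despite the rests, and unequally between genotypes, so non-responders will not automatically be assigned thresholds above 30 V. Because evidence for this effect is limited, we will check it directly.

Each genotype will be randomized between the existing schedule and 20, 25 and 30 V, provided pilot responders typically seize well below 20 V. The primary outcome will be the fraction seizing, compared between genotypes within each schedule by Fisher's exact test. Resistance under both will support lower baseline susceptibility. Resistance only from the 5 V start will suggest an effect of stimulation history.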